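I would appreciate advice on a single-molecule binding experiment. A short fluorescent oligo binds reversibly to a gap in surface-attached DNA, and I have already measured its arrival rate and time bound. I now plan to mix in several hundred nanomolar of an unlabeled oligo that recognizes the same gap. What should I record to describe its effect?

Record event durations again, along with frequency and total localizations. A complementary competitor at that level can make binding markedly briefer, with no engineered toehold, so treating it purely as a site blocker risks overstating time bound.

Use zero and several doses spanning 100–600 nM, first with a perfect match and then with one mismatch. Fit durations at each dose. Anticipate shorter events and less overall binding, with milder suppression from the mismatch. The effect has not appeared consistently across labs, so inspect duration against dose before choosing your model.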